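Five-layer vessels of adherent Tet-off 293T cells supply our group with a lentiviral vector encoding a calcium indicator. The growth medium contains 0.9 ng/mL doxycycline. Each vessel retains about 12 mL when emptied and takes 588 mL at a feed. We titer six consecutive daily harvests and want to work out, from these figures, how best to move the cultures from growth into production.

Standard practice is to wash before induction, but that risks dislodging the cells on which all six harvests depend. Output is the sum of each day's titer × volume, so cells lost at the start are missed repeatedly. This probably explains why washed vessels tend toward poorer, more erratic totals. Meanwhile, refilling alone leaves 0.9 × 12 / (12 + 588) = 0.018 ng/mL, excluding cell-held drug, and the following feed dilutes it further. Since that permits induction, simply drain and add doxycycline-free medium without rinsing. The advantage is poorly quantified, so verify it using replicate six-harvest totals.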